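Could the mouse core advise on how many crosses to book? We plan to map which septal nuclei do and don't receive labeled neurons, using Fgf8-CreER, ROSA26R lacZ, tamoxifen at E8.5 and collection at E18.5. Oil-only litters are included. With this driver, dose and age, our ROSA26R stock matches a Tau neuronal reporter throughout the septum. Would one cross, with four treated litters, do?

Recombination without tamoxifen is the usual concern, and your oil-only litters cover it. You will also be interpreting empty areas, which can mislead if descendants carry a switched reporter without expressing it. A supplied nucleus would then look unsupplied. Although ROSA26R labels most adult forebrain neurons with suitable drivers, it appears to miss some in Fgf8 lineages, for unknown reasons. Labs disagree on this, so anyone relying on a blank should check Cre timing and efficiency, then compare with a neuronal reporter.

Your stock's match to Tau is that very comparison, in the relevant neurons at the relevant age. Book the single ROSA26R cross with your four litters and controls, and report empty nuclei as having no detected contribution from the E8.5 pulse.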